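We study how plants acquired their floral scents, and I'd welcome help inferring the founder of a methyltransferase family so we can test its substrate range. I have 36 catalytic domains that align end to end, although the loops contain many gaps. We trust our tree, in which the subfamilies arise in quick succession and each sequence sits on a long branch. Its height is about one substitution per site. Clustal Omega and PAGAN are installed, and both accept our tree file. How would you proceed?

Install MAFFT and align with L-INS-i, using `--localpair --maxiterate 1000`. For the founder of an old, gap-rich radiation, it is likely to outperform both programs you have. Loading your tree into those two can actually degrade the deepest ancestors, even when the tree is right and younger ancestors improve. If you run either for comparison, let it calculate its own guide tree.

For a second opinion, use PRANK with your tree, because that aligner does gain from it at the root. Keep all columns in both alignments. Then infer marginal ancestors on your trusted tree, treating indels by likelihood.

Wherever the two founders differ, regard the site as unresolved, especially around the substrate pocket. Check their lengths against today's domains too. A markedly longer founder suggests that homologous residues were left in separate columns, an error reconstruction seems to tolerate less well than excessive merging.

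The support for these preferences is simulated, so test a close call by evolving artificial sequences on your tree and comparing each pipeline's founder with the known one.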